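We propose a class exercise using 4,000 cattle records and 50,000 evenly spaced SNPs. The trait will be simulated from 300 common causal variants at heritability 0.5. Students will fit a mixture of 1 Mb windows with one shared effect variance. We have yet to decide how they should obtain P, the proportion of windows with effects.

Weak genetic signal is little concern at that heritability. Predictors do outnumber observations, however, and a large enough excess can make irrelevant groups seem necessary, probably because they absorb noise. With 600,000 SNPs and this many records, almost every window can be included. That takes crowded windows, and yours hold only about twenty SNPs. Your density, sample size, trait and shared variance are conditions under which direct estimation recovers P.

Have the students use the whole panel with a uniform prior. In an included window of m SNPs, set each SNP's inclusion probability to min(1, 10/m). At each iteration, with w of W windows included, draw P from Beta(1 + w, 1 + W − w), and report its posterior mean and credible interval.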